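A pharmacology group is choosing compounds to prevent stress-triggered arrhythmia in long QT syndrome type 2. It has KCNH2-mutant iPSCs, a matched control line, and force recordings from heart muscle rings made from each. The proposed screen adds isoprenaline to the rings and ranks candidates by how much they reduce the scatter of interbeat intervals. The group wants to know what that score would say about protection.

Rank the compounds on rings fused to KCNH2-mutant sympathetic organoids, with the neurons providing the challenge.

To see why, write protection as P = SD(challenge with vehicle) − SD(challenge with compound), where SD is the standard deviation of interbeat intervals. P is informative only if the challenge provokes irregularity. In a carrier, stress reaches the heart partly through neurons that the variant may make hyperactive. Isoprenaline skips those neurons and their co-transmitters, and can actually lower SD. The first term then contains nothing to prevent, and a compound that calms nerves earns no credit.

Therefore, culture day-40 organoids against four-week rings for six weeks. Record a baseline, block cholinergic effects with 100 nM atropine, and apply 30 µM nicotine. Calculate SD over the first 30 seconds, checking traces for extra beats. Confirm coupling in control tissues, and cast spares, since roughly a third may not respond.

Do not rely on propranolol as a positive control, because it can slow beating while irregularity persists. Few variants have been examined, so verify the provocation in your line before screening.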